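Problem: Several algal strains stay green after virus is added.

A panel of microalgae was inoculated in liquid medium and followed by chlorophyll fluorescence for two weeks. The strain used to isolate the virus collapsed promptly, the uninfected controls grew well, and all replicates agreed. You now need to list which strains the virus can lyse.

Likely cause: The survivors may be resistant, but liquid screens can miss lysis that appears in soft agarose, however well replicates agree.

Remedy: Run every strain both ways with matching lysate, starters, light and temperature. Embed exponentially growing cells in medium with 0.15% agarose, apply duplicate 3 µl spots of lysate, and read clearing after seven days. Follow liquid cultures for about fifteen days, as occasional pairs lyse only there. Repeat mismatches with diluted lysate, looking for discrete plaques. List results by format, marking reproducible mismatches as assay-dependent.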